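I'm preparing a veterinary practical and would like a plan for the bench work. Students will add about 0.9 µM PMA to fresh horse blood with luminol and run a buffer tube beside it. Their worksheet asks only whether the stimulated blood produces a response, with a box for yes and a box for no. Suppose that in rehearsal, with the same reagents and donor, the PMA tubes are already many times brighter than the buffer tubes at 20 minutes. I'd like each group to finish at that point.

Twenty minutes will serve. Run length becomes a problem when someone wants peak height or total output from horse whole blood, because at this dose the light keeps building until around 50–60 minutes. Your worksheet asks only whether a response occurs, and a signal clearly above the buffer control answers that, even while it is still climbing.

Draw heparinized blood within 30 minutes of the practical. Have each group prepare two tubes, each containing 90 µl of 10⁻⁴ M luminol and 10 µl of blood. They should add 10 µl of 10⁻⁵ M PMA to one and 10 µl of buffer to the other, wearing gloves and changing tips between tubes. Keep both dark at 37.5 °C and read them every 5 minutes. Stagger the groups so that nobody has to queue for the luminometer.

Students should tick yes when the stimulated tube stands clearly above its control, as in your rehearsal. Keep the 20-minute finish and give the rest of the session to discussion.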